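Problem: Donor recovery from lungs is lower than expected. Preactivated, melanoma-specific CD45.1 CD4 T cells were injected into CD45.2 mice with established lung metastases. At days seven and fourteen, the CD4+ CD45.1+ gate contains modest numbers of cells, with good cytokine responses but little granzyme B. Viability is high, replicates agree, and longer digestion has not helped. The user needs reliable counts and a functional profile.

Likely cause: The gate may exclude much of the graft. Within a week, activated donors can yield a large CD4-negative population in tumour-bearing lung. These cells express more granzymes and kill better, but less often make both IFN-γ and TNF-α. Omitting them lowers counts and apparent cytotoxicity and raises the polyfunctional percentage. Replicates agree because they share the omission.

Main fix: Reopen the files and go straight from live singlets to CD45.1. Draw the boundary using metastatic lungs from mice given no T cells. Base counts and overall function on everything inside it. Stretching the old gate over CD4-dim events is insufficient.

Then complete these steps.

1. Display CD4 within the donor gate. Obtain the negative fraction, f, for each tissue and day from unstimulated tubes, as restimulation can depress CD4.

2. Tabulate numbers, granzymes and peptide-induced cytokines for each subset and the total. The total count is the CD4+ count/(1 − f). For overall frequencies, weight the CD4+ value by (1 − f) and the CD4-negative value by f, then add them.

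3. Establish that the recovered cells are TCRβ+, recognise their peptide, and are negative for CD8 and for B-cell, NK, myeloid and erythroid markers. Test for internalised CD4 by staining permeabilised cells.

4. Sort the two subsets for a killing assay. Mix differently labelled cognate-loaded and irrelevant-loaded MHC-II-positive targets equally, add ten effectors per target, and wait 16 hours. Calculate percent killing as 100 × (1 − R/R₀), with R and R₀ the surviving cognate-to-irrelevant ratios with and without effectors.

5. For future runs, document input purity and CD4 expression, and avoid CD4 selection at harvest. Label results from already selected samples as describing CD4-positive donors only.

Caution: Support rests on one transgenic specificity and few animals. Finding the subset does not prove that it is needed for tumour control, and distinguishing conversion from outgrowth requires stringently sorted input.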